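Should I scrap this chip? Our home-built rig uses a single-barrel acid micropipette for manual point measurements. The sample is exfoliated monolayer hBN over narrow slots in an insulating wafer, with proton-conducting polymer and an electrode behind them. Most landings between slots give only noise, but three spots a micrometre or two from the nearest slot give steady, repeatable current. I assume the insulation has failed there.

Check for wrinkles first. Protons can cross monolayer hBN and travel beneath a wrinkle to a slot, probably in trapped water, with the insulation intact. Isolated landings would make that line look like separate spots. Image the coated chip by atomic force microscopy, including the more distant slots, and mark your positions. If they sit on ridges reaching any slot, land along and beside those ridges. Current confined to them supports channel transport, though evidence for this route is still limited. Unconnected activity needs a leak check. Take blanks only on flat areas away from ridges and slot edges.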